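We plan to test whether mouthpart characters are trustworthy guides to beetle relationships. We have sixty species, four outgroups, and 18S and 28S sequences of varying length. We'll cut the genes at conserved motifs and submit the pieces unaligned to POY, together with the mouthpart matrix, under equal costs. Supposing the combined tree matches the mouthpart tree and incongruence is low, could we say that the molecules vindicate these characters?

Notice that the evidence meant to judge your characters is still adjustable when it meets them. Whenever one score decides both how observations are arranged and which explanation wins, the arrangement can bend toward the other data in the fit.

Here POY chooses alignment and tree together, so nucleotides can slide into positions that suit the mouthparts, even under equal costs. Conflict would be understated, and you might endorse characters that merely reflect similar diets. That result alone wouldn't vindicate them.

Settle homology first wherever secondary structure allows. Align to structural templates, confirm stems by compensatory substitutions, and load the confident regions as prealigned, with equal costs and gaps as a fifth state. Leave only the ambiguous regions unaligned, each as its own fragment, and keep insertions in different helices apart. Add the mouthparts at a weight of one, remembering that they can still influence those free regions.

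For your claim, the important runs are the fixed sites alone, all molecules alone, and mouthparts alone. Count a mouthpart group as independently corroborated only if the sequences recover it with the mouthpart matrix left out.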